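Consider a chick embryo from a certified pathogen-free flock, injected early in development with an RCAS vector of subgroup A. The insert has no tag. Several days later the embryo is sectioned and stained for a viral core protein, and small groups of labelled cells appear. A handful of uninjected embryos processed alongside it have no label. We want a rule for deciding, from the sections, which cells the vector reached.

The usual rule equates Gag with infection, but Gag has two sources. Stained cells comprise V ∪ E, where V is vector-infected cells and E is cells expressing endogenous proviruses, commonly in clone-like patches despite certification.

E differs between flockmates, so controls cannot subtract it. If a fraction p of embryos expresses it, n controls are all blank with probability (1−p)^n, about 20% for four at one-third.

Recovering V requires something E lacks. Endogenous envelope is subgroup E, so score subgroup A gp85 by specific antiserum or in situ probe, confirming that uninjected Gag-positive tissue stays negative.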